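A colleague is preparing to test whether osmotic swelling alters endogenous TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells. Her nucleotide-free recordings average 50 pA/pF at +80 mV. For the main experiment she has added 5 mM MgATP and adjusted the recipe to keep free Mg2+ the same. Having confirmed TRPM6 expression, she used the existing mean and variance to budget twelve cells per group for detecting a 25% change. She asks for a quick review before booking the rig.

The budget needs redoing, because she should expect about 15 pA/pF. Confirming TRPM6 does not secure the MgATP insensitivity reported after overexpression. In these cells it only shifts the IC50 from about 1.5 to 3.2 mM. Matching free Mg2+ was right, but MgATP inhibits regardless.

The appropriate estimate is I = 50 / (1 + (5/3.2)^1.8), or roughly 30% of her baseline. Her 25% change shrinks from about 12 to 4 pA/pF, while leak and noise do not shrink with it.

If she simply wants a cytosolic concentration, 2 mM is at the low end of that range and should leave about 35 pA/pF. If she needs 5 mM, she must plan for the smaller signal.

These are calculated values, so she should first alternate nucleotide-free and candidate pipettes, reading +80 mV at about 400 seconds. Outward rectification and suppression by high internal Mg2+ will confirm the current's identity. If the ratio misses the prediction, she should fit her own titration. She can then recalculate cell numbers from the final solution's mean and variance.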